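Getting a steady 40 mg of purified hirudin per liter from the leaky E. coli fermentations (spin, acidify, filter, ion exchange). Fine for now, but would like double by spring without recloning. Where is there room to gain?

My bet is cell density and feeding, but check recovery first. Assay one batch by thrombin inhibition, including cell extract, medium, neutralized acid supernatant and pellet, filtrate, flow-through and eluate. Also run untreated medium, heated in SDS, on a Tricine gel with hirudin standards. Very leaky strains shed membrane vesicles that may hide product from both assay and purification, so if the gel shows much more, test a mild detergent before acidifying.

If recovery is below about 50%, start downstream. Leaked host material can drag hirudin into the acid pellet, so wash that pellet or acidify less. Product in the flow-through calls for more resin or dilution to below 5 mS/cm. With a pI near 4, hirudin binds anion exchangers well around pH 6 to 7.

If recovery is good, aim for twice the biomass with a glucose-limited feed, oxygen above 30% and gentler induction at 25 to 30 °C. Sample regularly to find the best harvest time. If much remains in the cells, osmotic shock should release the periplasmic share.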